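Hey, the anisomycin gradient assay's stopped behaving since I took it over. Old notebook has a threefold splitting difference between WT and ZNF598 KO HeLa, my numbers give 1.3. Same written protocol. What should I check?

My first suspect is the effective anisomycin dose. Collisions need some ribosomes stalled and others still moving, so either weak or overly strong drug shrinks the difference. Make a fresh DMSO stock, check the units (1 µg/mL is about 3.8 µM), and try a third, one and three times the written dose.

Before running gradients, though, put the old raw traces through your own analysis. If they also give about 1.3, it's the baseline, peak boundaries or which peaks you count. Anisomycin halfmer shoulders can persist without ZNF598, so including them can shrink the difference. Keep them separate and score the shift from polysomes into 60S and 80S. If the old traces still give threefold, see which line moved: a weaker WT response suggests drug or handling, while a stronger KO response suggests the cells.

Cells are my next suspect, since a KO can get mixed with WT or adapt over passages. Blot both lines for ZNF598 and eS10 ubiquitination across that dose series. WT should gain ubiquitinated eS10 and the KO shouldn't. If the KO does, thaw early vials of both.

Then there are the unwritten habits. Confluent or hungry cells translate less and collide less, so use them at 60 to 70% confluence, fed a few hours earlier. Time treatment per dish, harvest fast and cold, and check the buffer magnesium, because low levels dissociate ribosomes in both lines. Poor polysomes in untreated samples point to these problems.

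If it's still 1.3, run it alongside your predecessor if possible, and check how many repeats supported that threefold figure.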